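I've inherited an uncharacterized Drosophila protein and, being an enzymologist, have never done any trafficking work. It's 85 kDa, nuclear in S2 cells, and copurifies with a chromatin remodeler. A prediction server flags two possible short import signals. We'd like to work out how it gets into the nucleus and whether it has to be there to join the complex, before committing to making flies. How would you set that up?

I'd mutate the candidate signals in S2 cells, then test whether a cytoplasmic mutant still binds the remodeler. At 85 kDa, it probably needs active import.

Compare tagged wild type, each single mutant and the double, changing key basic residues to alanine and keeping expression low. Also fuse each motif to GFP-GST to test sufficiency. If the double stays nuclear, deplete remodeler subunits by RNAi for about four days, since it may enter with them. Importin knockdowns can identify the carrier.

Next, co-IP the remodeler with wild type, the cytoplasmic mutant and that mutant plus an SV40 import signal. Failure despite nuclear entry suggests a damaged interface. Restored binding fits a need for import, but the added basic signal might also replace yours in binding. If your motif fits K(K/R)X(K/R), change only X, which import usually tolerates. A mutant that stays nuclear but loses binding implicates the motif beyond import, while retained binding leaves that open. Proteins can associate after lysis, so confirm by proximity ligation before making flies.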